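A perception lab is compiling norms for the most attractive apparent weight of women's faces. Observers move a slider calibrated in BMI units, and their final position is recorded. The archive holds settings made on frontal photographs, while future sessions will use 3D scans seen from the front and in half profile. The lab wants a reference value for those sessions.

Each setting reflects an observer responding to a display, so write setting = baseline + observer effect + format effect + noise. Subtracting one observer's photograph mean from their 3D mean cancels the first two terms. Therefore, have the same observers adjust both formats in randomized blocks, and calculate reference = archive mean + average paired difference.

Reusing the archive unchanged assumes that difference is zero. For young men's faces it is roughly 1.4 BMI units, enough to erase apparent slimming from 22, whereas changing rater groups barely matters. For women's faces, its size must be measured afresh.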